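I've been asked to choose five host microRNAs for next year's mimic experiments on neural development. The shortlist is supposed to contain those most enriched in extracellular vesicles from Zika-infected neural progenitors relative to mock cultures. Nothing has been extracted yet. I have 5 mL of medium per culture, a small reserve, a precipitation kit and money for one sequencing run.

My ranking will only be as good as the pellets. Direct precipitation would include Zika particles, and any host RNA travelling with them could pass for an enriched vesicle microRNA. Dropping viral reads wouldn't expose that mistake, and we could spend a year on it.

I can exploit the virions' lower heat tolerance, provided RNase is waiting when they break. Merely inactivating them would leave residual RNA.

After clarification at 5,000 × g (1 hour, 4°C), both infected and mock media will get 1 U/mL RNase A and no detergent, followed by 60 minutes at 56°C. I'll centrifuge at 3,000 × g (15 minutes, 4°C), precipitate the supernatant, remove all liquid and immediately add strong denaturant. Then I can sequence and rank the differences.

The support for this is narrow and comes from West Nile virus. Working in containment, I'll split my reserve into untreated, heated and heated-with-enzyme portions, and require the last to lose both plaques and viral RT-PCR signal. Selective cargo loss could reorder my shortlist, so I'll also inspect the vesicles and measure several microRNAs in mock preparations with and without treatment.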